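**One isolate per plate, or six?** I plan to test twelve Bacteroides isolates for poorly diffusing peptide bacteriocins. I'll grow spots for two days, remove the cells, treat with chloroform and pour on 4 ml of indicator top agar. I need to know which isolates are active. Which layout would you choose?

**Best answer:** You'll be running liquid over a surface deposit, then trusting its position. Loosely held material can shift under force, so the final pattern partly records the disturbance. Cancer cells on fluorescent gelatin, for instance, can tear the coating, probably by pulling, and leave gaps that pass for digestion.

Your loose material is peptide, which the molten agar probably sweeps along. On a shared plate, an inactive neighbor could get the credit.

So use one per plate. These peptides can give real inhibition as streaks and detached patches far from the producer, and position alone won't identify the source. Mark each footprint, pour without swirling and include a producer-free control. Read the whole plate, and require inhibition to recur on a repeat, though its shape may change.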